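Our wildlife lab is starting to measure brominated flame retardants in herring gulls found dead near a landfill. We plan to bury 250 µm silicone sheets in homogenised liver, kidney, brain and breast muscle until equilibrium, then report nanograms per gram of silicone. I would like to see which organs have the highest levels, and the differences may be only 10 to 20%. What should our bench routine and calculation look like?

Build the routine around two microbalance weighings of every sheet. Record its solvent-cleaned, dry mass, m. After exposure, wipe it, give it a quick water rinse, dry it and weigh it again before extraction. The increase divided by m is f, your proxy for absorbed lipid.

Report A/[m(1 + Kf)], with A the nanograms found after blank subtraction and K the lipid/silicone partition coefficient. Look up K for each compound, keeping 23 as a rough fallback.

Plain A/m also counts flame retardant dissolved in the lipid that entered the sheet. At K = 23, a 1% gain makes it 23% too high, so unequal gains could create or hide your contrasts. Expect organs to differ in gain by a factor of two or more, which rules out a shared correction. Scaling by fat content can even get the order wrong: in marine mammals, lean kidney tends to give about double the gain of fattier brain. Support for that figure is slim, and gulls may behave differently.

Run replicate sheets and procedural blanks, since gains may be fractions of a milligram. Add a second thickness to confirm equilibrium, then compare organs within each bird, both corrected and uncorrected.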